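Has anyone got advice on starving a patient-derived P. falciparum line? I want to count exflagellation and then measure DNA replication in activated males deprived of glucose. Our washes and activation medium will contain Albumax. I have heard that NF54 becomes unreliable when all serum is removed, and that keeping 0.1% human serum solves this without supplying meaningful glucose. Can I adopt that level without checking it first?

No. Start there, but confirm it, because both your strain and the Albumax take you beyond the conditions where you can rely on it.

What you heard is correct for NF54 in Albumax-free RPMI. Without serum, exflagellation fluctuates between experiments despite plentiful glucose. With 10%, it proceeds fully on the serum's own glucose. With 0.1%, it is complete when glucose is added and absent otherwise, as the calculated 5 µM from serum is far short of the half-maximal concentration of about 100 µM.

Put 10 µL of serum in each 10 mL of your glucose-free medium, and make versions with and without 2 g/L glucose. Use them for three warm washes and for room-temperature activation with 100 µM xanthurenic acid. At 20 minutes, count centres and ignore cells that are merely round. The fed sample must equal a same-culture reference with glucose and 10% serum, and the starved sample must have none.

Should either requirement fail, test serum levels from 10% down to zero, with and without glucose, across at least three independent cultures. Begin the DNA measurements only at a level that meets both.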